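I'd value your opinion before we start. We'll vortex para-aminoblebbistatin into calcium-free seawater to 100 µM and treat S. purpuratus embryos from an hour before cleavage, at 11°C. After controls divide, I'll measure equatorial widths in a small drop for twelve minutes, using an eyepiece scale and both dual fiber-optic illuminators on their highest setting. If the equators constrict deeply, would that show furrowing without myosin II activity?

Underdosing is the usual objection, since 50 µM permits substantial furrowing, but your 100 µM is enough to hold the block. I'm more concerned that you equate a drug being present with its being active while you flood it with light. An illuminated compound can lose potency without leaving the dish, letting its target work again.

Your lamps could thus restore ordinary myosin-driven cleavage, which you would report as a myosin-independent mechanism. Deep constriction wouldn't justify that claim.

For all its reputed photostability, this inhibitor's block can give way after 5–7 minutes of such lighting, with prompt furrowing and even complete division. Inactivation is suspected, and heating remains a possible contributor. Keep the culture under foil, fix successive samples in dim light, and measure those. Expect some flattening or slight constriction even there. Alongside, illuminate one treated drop at a matched temperature. If only that drop furrows deeply, you are seeing release from the block.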